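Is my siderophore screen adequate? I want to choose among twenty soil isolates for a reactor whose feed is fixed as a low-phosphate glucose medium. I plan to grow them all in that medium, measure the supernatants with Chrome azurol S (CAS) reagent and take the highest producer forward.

Your fixed feed settles it. In a general search for strong producers, one carbon source can hide good strains and low phosphate can reduce yield, so you would start with both glucose and succinate at full phosphate. Here, titers in other media cannot change your choice.

Sample on days 3, 5 and 9, diluting supernatants and sterile feed blanks equally. Read at 630 nm, convert (blank − sample)/blank with desferrioxamine B standards, and correct for dilution. Screen in your feed alone and take the best performer.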